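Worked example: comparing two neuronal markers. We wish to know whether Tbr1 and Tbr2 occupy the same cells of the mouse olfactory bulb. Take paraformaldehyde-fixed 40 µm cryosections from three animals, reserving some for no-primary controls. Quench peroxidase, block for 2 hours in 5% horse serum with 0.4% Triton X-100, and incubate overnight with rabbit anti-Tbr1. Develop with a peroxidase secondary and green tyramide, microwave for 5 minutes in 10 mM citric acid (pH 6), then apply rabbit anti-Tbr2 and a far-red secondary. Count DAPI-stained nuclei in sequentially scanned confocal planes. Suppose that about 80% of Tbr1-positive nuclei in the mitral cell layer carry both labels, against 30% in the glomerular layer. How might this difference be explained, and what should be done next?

Let's draw what is on the section after each step. Both primaries are rabbit, so any anti-Tbr1 surviving the microwave could capture the far-red secondary and imitate Tbr2. Our no-primary sections cannot reveal that. However, boiling citrate generally strips or denatures antibodies while leaving the covalently bound tyramide in place. We also have an internal check, because 70% of green glomerular nuclei lack far-red signal after identical treatment. To create the whole difference, carry-over would have to be substantial and show mainly in brighter mitral nuclei. That is possible, but mitral cells are known to express both factors, so real overlap is much likelier.

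What else do our treatments do? Heating retrieves epitopes, so Tbr2 gets a benefit that Tbr1 did not, while heavy tyramide deposition can mask nearby epitopes. Either could shift the exact percentages, but masking evidently doesn't prevent double labelling in most mitral nuclei. Fixation, quenching, serum and Triton are shared by both layers, and both are exposed at the cut faces, so we have little reason to expect a fifty-point difference in access. Sequential confocal planes and well-separated dyes make bleed-through or superimposed nuclei minor concerns.

We should therefore read this as a difference in cell populations. Most Tbr1-positive cells in the mitral layer are projection neurons that also express Tbr2. Around the glomeruli we have a more varied population, probably including external tufted and other juxtaglomerular neurons, in which the two factors are more often separate, perhaps reflecting subtype or birth date.

Next we count Tbr1-only, Tbr2-only and double-positive nuclei in each layer, including a section taken through everything except anti-Tbr2 to confirm stripping. We then identify the populations with vGluT1 and vGluT2 probes and a GABAergic marker such as GAD67, and use timed BrdU or EdU pulses to ask whether they are born at different stages.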